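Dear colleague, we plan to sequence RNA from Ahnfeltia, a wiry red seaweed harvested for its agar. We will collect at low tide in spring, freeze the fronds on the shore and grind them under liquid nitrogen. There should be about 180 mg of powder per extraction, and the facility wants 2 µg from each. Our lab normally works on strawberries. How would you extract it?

Your material has one very conspicuous ingredient, and it would be easy to let that choose the method. But a long purification gives a fragile molecule time to decay, and some is left behind at every transfer. That price is worth paying only if the contaminants would defeat a quicker route.

Here the agar may steer you towards CTAB and lithium chloride, as used on fruit, and I suspect that you would fall short of RNA. In agar producers such as Gelidium, guanidine lysis and a silica column recover roughly four or more times as much, generally more intact, probably because stopping RNases promptly matters most there. CTAB's advantage lies mainly in phenolic-rich browns.

Few species have been examined, and Ahnfeltia belongs to a different order, so check first. Divide one batch of powder into six portions. Put three through a standard guanidine-based plant RNA column kit and three through CTAB. Among methods that clear your 2 µg, choose on integrity, looking for a 28S/18S ratio of at least 1.0. I would expect that to be the column.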